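Have you considered how a drug can change the amount of material available to be counted? Importazole blocks entry into the nucleus, but it can also deplete a protein expressed from a plasmid, possibly by hindering expression. Blame the whole nuclear loss on transport and you overestimate the block.

Similarly, leukaemia cells given L-778,123, an inhibitor of protein lipidation, look immature by surface staining although their maturation genes are active. Probably the markers never get delivered. Each assay relies on cellular work that the drug disturbs, which brings me to your plan.

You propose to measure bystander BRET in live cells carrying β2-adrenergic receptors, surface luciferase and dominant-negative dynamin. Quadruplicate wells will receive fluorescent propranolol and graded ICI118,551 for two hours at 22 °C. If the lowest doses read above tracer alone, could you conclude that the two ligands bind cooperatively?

Your assay relies on the cells too, since they determine how many receptors lie near the luciferase. Those other drugs reduce supply, whereas yours possibly increases it. Extra surface receptors would look just like tighter tracer binding, so cooperativity wouldn't follow.

In fact, you should expect that rise with ICI118,551 at room temperature, even with dynamin inhibited, because blocking uptake leaves other cellular responses free to run. Move the two-hour incubation onto ice, where this pair competes normally. Keep a 22 °C plate for comparison, use 300 nM tracer in both, read promptly, and take your IC50 from the chilled one.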